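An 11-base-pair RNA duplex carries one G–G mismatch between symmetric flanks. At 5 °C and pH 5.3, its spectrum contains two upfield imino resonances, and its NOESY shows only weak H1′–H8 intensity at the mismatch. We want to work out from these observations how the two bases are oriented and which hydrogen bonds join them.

A static syn base would give (3.7/2.5)⁶, or about ten, times the anti NOE. Symmetry, however, makes syn–anti and anti–syn equally favorable, and interconversion can broaden that signal away. Weakness therefore cannot establish anti. Either Hoogsteen orientation has one carbonyl-bonded imino and one exposed imino, explaining both upfield resonances, so begin with this model.

It follows that stopping exchange should reveal syn. Install one N1-methylguanosine, which cannot serve as the anti donor, and measure C8 shifts. The model predicts a C8 about 4 ppm downfield of anti values, loss of the exposed imino, and otherwise nearly unchanged iminos.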